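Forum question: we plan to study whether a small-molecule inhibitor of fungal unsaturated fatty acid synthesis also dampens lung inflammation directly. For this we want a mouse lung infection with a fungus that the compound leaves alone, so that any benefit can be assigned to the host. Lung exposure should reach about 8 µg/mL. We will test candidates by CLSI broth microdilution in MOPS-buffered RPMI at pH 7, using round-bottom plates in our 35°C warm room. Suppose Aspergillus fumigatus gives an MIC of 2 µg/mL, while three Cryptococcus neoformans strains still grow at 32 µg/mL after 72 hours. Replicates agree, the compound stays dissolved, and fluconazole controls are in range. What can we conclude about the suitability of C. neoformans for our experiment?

Your Cryptococcus strains grow at four times the expected lung exposure and sixteen times the Aspergillus MIC. That is a useful margin, provided the fungus depends on this pathway no more heavily in a mouse than in the plate.

Several explanations for false resistance look weak. The compound stays dissolved and inhibits Aspergillus, and replicates and controls behave. RPMI supplies essentially no fatty acids to bypass the block, whereas lung lipids could, which would favour your design. Seventy-two hours is the normal reading time for this yeast. The two degrees between your room and a mouse add some stress, but warmer membranes generally need less unsaturation.

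The much larger difference is the atmosphere. A warm room holds roughly 0.04% carbon dioxide, while lung tissue sits near 5%, over a hundred times more. Across a few millimetres of medium, gas exchanges within hours, so the wells should stay far below lung levels during the early doublings. Host levels of carbon dioxide are a stress for C. neoformans, and coping with them plausibly requires adjusting membrane lipids. Partial inhibition of unsaturated fatty acid synthesis could therefore be harmless in air and costly in the lung. Your fluconazole controls cannot reveal this, because their ranges also apply to air.

The shift need not be dramatic. Visible growth at 32 µg/mL can conceal slowing, and losing a fifth of ten doublings leaves fourfold fewer yeast, enough to reduce inflammation without any direct host effect.

I would conclude that C. neoformans is resistant under CLSI conditions, but not yet shown to be suitable. Before committing mice, repeat the dilution series at 37°C in 5% carbon dioxide alongside air, with final pH matched, measuring growth against vehicle. Proceed only if growth around 8 µg/mL is essentially untouched. I am confident that the present test leaves this gap, although sensitisation is only a credible risk, and the strains may well pass.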